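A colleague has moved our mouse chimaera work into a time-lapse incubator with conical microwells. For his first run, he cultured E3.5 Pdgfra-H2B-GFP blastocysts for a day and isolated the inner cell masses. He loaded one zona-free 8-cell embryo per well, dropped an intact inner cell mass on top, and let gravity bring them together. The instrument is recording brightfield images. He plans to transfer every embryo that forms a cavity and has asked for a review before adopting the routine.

Attach each donor to its host by the primitive endoderm face before loading the microwells. A conical well ensures contact, but it does not choose which side touches, and donors of this age have distinct endoderm and epiblast sides.

Wherever the epiblast has landed against the host, the endoderm will remain exposed and take the place of trophectoderm. The donor cannot supply the missing covering. Such embryos still cavitate and can implant, yet fail to reach term, so selecting by cavity formation will pass them. Judging the faces by morphology alone is untested.

For future runs, use a fluorescence stereomicroscope and a drop of M2 containing 300 µg/ml phytohaemagglutinin. Rotate the donor until its GFP layer points at the blastomeres, and press the two lightly together. Rinse in M2, load into KSOM under oil, and confirm the arrangement once the pair has settled.

For the current run, examine every embryo under fluorescence and withhold those with surface GFP. Validate the new dish by staining a trial batch for CDX2 at 48 hours to see that trophectoderm fully encloses the donor cells.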